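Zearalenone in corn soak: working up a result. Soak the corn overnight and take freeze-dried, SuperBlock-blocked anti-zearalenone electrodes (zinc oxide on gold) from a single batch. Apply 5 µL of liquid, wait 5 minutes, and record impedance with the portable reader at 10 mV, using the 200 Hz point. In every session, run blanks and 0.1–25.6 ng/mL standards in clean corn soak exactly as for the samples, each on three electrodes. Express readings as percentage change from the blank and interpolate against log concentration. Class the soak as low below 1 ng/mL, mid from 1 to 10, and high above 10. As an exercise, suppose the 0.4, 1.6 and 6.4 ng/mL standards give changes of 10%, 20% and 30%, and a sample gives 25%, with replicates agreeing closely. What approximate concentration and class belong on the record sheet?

I first check the shape of the calibration. Each fourfold rise in concentration adds ten percentage points, so the response is linear in log concentration across these standards, with no sign of flattening. The sample's 25% lies halfway between the 1.6 and 6.4 ng/mL responses. Halfway on a log scale is the geometric mean, which is 1.6 multiplied by two.

Could the portable reader distort that? It might read high or low compared with a bench instrument, but it measures the blanks, standards and sample in the same session at the same frequency. A gain error cancels in the percentage change, and a fixed offset rescales the standards and sample alike. Smooth nonlinearity is largely absorbed by the calibration. To change the class, the sample would have to belong below about 17% or above about 33%, an error of roughly eight points affecting it alone. I see no reason for the electronics to do that.

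The electrode responds to changes at its surface and in the liquid, so I also consider whether salts, proteins or other corn material could supply the signal without any toxin. The blank and standards are made in corn soak and handled identically on one electrode batch, so that shared background is accounted for, and a toxin-free sample should sit near 0%. Soaks can differ somewhat, and close relatives of zearalenone can bind the antibody, but the result would need to be about threefold too high to fall into the low class. Nothing here suggests an interference of that size.

I would record approximately 3.2 ng/mL zearalenone in the soak, classed as mid.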